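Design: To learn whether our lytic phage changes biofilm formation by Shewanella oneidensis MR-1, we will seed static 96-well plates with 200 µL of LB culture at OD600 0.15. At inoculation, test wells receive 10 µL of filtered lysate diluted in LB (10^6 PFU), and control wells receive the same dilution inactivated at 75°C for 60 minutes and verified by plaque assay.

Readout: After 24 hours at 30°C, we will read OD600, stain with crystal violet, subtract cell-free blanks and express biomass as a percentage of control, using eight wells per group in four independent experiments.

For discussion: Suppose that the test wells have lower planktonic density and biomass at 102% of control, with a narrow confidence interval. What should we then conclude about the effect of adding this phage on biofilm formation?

The lower planktonic density suggests that our phage infected and killed cells, so a dead stock is an unlikely explanation for the unchanged staining. A narrow interval, provided we calculate it across the four experiments, also makes it unlikely that noise hid a large difference. It is tempting to say that adding the phage does nothing to biofilm.

However, our 102% is measured against wells that also received lysate. To read it as no effect, we need heated lysate to behave like plain LB, and the plaque assay only tells us that it is no longer infectious. Filtering removes cells but lets through lipopolysaccharide, peptidoglycan fragments, DNA and small metabolites, much of which should survive 75°C. The phage protein and DNA remain too. Extracellular DNA contributes to MR-1 attachment and matrix, and other debris could coat the plastic or alter how cells settle. Both groups could therefore have moved up or down together, and we would still see about 100%, although results differ between labs on whether heated lysate itself changes biofilm.

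Diluting the lysate and adding only 10 µL reduces this risk, perhaps greatly if our stock has a high titre. Still, the material is present from the moment attachment begins, and none of our wells shows what MR-1 does without it. The cell-free blanks cannot help, because they only measure background staining.

We should also resist dividing crystal violet by OD600 and calling the result stimulation. Lysis lowers that denominator, so the ratio would rise without any extra biofilm. Likewise, the stain counts matrix and dead cells along with living ones, so equal staining need not mean equal numbers of viable cells. That limits our wording, but it is no obstacle to a claim about total biomass.

We can conclude with good confidence that, at this dose and at 24 hours, active lysate lowers planktonic density while leaving about the same attached biomass as heated lysate. Whether adding the preparation changes biofilm relative to an untreated culture remains open. To answer that, we should include wells receiving 10 µL of plain LB on every plate and compare both groups with them.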